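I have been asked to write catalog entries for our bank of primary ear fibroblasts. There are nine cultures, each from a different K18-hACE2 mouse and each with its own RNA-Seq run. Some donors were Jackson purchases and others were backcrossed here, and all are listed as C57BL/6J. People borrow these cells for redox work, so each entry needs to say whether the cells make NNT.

Most people would look up C57BL/6J and enter "deficient" nine times. I cannot, because this line's SJL/J ancestry means that intact Nnt can survive in both purchased and backcrossed donors. Each culture needs its own genotype.

I will search the raw reads for exact 31-base matches to retained exon 2 and deleted exon 9, since gene totals also count the defective transcript. Clear support for both predicts full-length NNT. Ample exon 2 without exon 9 predicts none. Anything sparse stays "unknown" until I have run PCR for both alleles.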